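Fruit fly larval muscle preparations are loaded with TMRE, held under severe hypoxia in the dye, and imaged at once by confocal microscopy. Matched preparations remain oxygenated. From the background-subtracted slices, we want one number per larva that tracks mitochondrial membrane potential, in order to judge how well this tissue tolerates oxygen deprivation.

Averaging all mitochondrial pixels assumes that all fluorescence reports potential, yet in hypoxic wild-type worms TMRE also stains protein aggregates. Let puncta occupy a fraction f of the mask at r times the remaining intensity I. Then

mean = (1 − f)I + frI = I[1 + f(r − 1)].

Rising f can thus hide falling I. To recover I, detect the puncta, dilate them by one resolution width, exclude them, and take the remaining median relative to oxygenated controls. Count puncta separately. Flies may differ from worms, so look first and skip exclusion if puncta are absent.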